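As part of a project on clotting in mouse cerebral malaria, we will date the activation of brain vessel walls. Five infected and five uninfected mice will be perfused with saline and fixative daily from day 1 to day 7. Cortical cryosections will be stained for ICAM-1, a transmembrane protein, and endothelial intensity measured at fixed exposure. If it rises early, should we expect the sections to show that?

Flushing vessels before dating an event inside them invites caution, because a wash can erase an early stage and make onset look late. That requires a loosely held target. The first coagula in this model drift and dissolve, so perfusion probably removes them, and dating them needs an unperfused readout.

Here that requirement is missing. The ICAM-1 being scored is anchored in the membranes of the vessel lining, on day 1 as on day 7. Expect an early rise to show, provided it is large enough for the stain to detect. Proceed as drafted:

1. Perfuse and fix all animals identically.
2. Stain infected and control sections together.
3. Compare each day's groups, treating the mouse as the replicate, and report the first rise as the onset of ICAM-1 upregulation.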